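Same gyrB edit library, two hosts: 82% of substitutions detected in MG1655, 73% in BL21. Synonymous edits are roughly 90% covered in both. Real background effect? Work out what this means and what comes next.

I wouldn't call it a background effect yet. Similar synonymous coverage suggests that delivery and editing work in both hosts, but the missense gap could still come from sampling or different amounts of selection. In likely order:

1. Detection differs. Mildly harmful variants are rarer than synonymous ones, so they fall below a read cutoff first. Downsample to equal edited reads, apply the same threshold, and compare synonymous count distributions.
2. Outgrowth differs. Because gyrB is essential, extra doublings remove more damaging variants. These can outlast recovery, probably on spare enzyme, so early samples inflate tolerance, perhaps unequally between hosts. Compare generations before harvest and depletion of any stop codons.
3. Sequence differences affect editing or calling. Check the donors, guides and primers against BL21, and map each host to its own reference. Losses clustered by tile point here.
4. BL21 really tolerates fewer substitutions. This predicts reproducible losses of variants that stay abundant in MG1655.

Start with the reanalysis, then check the overlap between the missing sets. If the gap survives, run three independent transformations per host, aiming for at least 100 edited cells per variant. Sample after recovery and at 5, 10 and 15 further generations, transferring about 1,000 edited cells per variant and scoring depletion relative to synonymous edits. That separates variants never made from those made and lost. Plot the fraction missing against generations and compare hosts at a common point where both curves have flattened, extending if either is still rising.

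Finally, rebuild five to ten discordant variants in both hosts and measure growth before claiming host dependence.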